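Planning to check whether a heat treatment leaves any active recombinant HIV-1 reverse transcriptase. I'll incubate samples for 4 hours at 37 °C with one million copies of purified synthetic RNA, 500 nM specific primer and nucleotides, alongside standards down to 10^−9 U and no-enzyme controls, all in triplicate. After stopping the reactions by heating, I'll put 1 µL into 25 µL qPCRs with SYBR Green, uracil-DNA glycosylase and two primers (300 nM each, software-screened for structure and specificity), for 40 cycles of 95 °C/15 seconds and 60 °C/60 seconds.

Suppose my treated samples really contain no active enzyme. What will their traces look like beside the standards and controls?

Any signal without active enzyme has to come from the qPCR reagents or from what you carry into them. SYBR Green would report primer dimers, and with no target to compete, they have their best chance in exactly these wells. To mislead you, though, they would have to appear as early as your lowest standard. Roughly, 10^−9 U is hundreds of enzyme molecules, which over four hours could plausibly make enough cDNA to cross threshold in the low to middle thirties. Screened primers at 300 nM, annealed at 60 °C, usually give dimers later than that or not at all, and a melt curve would normally distinguish them.

The RNA is the other possible source, since it could carry residual template DNA, and Taq can copy RNA weakly. Assuming a reaction of about 20 µL, you transfer only some 50,000 RNA copies. With purified RNA and Taq's poor activity on it under ordinary cycling conditions, I would expect a few DNA copies at most. Your no-enzyme controls contain the same RNA and would reveal this background.

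Your treated samples should therefore look like the no-enzyme controls: flat through 40 cycles, or with an occasional very late rise that is inconsistent between replicates. The standards should give ordered sigmoid curves, about 3.3 cycles later per tenfold dilution within the linear range, with more scatter at the bottom. Check the melting peak of any late product, and report activity as below the lowest standard that reliably separates from the controls.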